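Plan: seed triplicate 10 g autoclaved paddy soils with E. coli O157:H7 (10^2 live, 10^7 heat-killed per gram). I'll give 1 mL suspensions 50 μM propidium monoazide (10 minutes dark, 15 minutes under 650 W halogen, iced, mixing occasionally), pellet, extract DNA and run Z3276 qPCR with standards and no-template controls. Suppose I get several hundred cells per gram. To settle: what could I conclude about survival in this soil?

I could conclude nothing about survival, because dead cells alone could give that reading. They outnumber live cells 100,000 to one, so roughly 0.003% escaping the dye would read as 300 per gram. Propidium monoazide rarely blocks that completely even in clear buffer, and soil particles shade cells and bind dye, which occasional mixing won't overcome. The live inoculum is also near the detection limit, at about ten cells per mL of a tenfold suspension. Standards and no-template controls can't reveal incomplete blocking.

I'll add soils seeded only with killed cells to measure that background, and follow survival by most-probable-number enrichment culture, accepting that it misses nonculturable cells.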